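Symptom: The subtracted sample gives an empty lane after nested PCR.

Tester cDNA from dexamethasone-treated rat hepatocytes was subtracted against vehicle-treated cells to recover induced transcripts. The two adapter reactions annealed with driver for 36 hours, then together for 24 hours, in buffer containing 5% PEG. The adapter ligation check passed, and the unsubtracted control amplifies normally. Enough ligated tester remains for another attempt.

Likely cause: The lengthy first hybridization depleted single strands, so too few hybrids bearing both adapters formed afterward. At constant PEG, product can vanish beyond about 18 hours, although the limit varies between samples.

Remedy: Repeat, raising PEG to 15% as you combine the reactions. Add one quarter of their combined volume of 55% stock, avoid denaturing, and incubate for 24 hours. This gets annealing moving again while preserving the improved subtraction. Otherwise, shorten the first step to 8 hours and expect more background. Additional driver cannot replace adapter-bearing strands, and additional cycles are an unreliable rescue.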